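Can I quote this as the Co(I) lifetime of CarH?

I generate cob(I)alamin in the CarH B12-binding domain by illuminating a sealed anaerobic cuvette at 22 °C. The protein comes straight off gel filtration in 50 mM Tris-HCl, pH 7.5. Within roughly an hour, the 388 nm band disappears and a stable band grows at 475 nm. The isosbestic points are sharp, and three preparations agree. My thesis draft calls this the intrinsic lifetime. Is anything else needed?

Yes, you need to measure it in phosphate. CarH-bound Co(I) turns into Co(II) faster in Tris, so your number understates how long the protein can hold it. Replicates and isosbestic points cannot expose this, because a buffer effect can be perfectly clean and reproducible.

Exchange a portion thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Run it beside a Tris portion at the same pH, ionic strength and temperature, with identical degassing and illumination. If the traces are exponential, fit A(t) = A∞ + ΔA·exp(−kt) and compare the half-lives, ln(2)/k. Then add Tris back to the phosphate sample and see whether k rises with concentration. Confirm Co(II) growth by EPR on frozen aliquots.

A substantial leak is unlikely, since air would give Co(III) at 352–359 nm, although trace oxygen remains possible.

Quote each half-life with its buffer, concentration, pH and temperature, and call even the phosphate value a lower bound. The evidence is limited, and the cause could be Tris itself, an impurity or an effect on the protein.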